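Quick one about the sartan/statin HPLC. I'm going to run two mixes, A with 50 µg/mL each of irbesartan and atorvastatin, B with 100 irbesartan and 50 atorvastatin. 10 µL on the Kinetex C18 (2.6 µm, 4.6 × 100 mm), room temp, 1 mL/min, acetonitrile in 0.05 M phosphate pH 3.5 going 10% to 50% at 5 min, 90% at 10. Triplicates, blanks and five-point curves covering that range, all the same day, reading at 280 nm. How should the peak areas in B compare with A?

Let's start with what reaches the column. Each 10 µL injection of A delivers 0.5 µg of each drug, while B delivers 1 µg of irbesartan and the same 0.5 µg of atorvastatin. At fixed flow and wavelength, area follows injected mass, provided the response is linear and the peaks are separate.

Could the larger irbesartan peak saturate the detector or spill into its neighbour? If we spread 1 µg over a peak volume of roughly 0.1 mL, we get around 10 µg/mL in the flow cell. At 280 nm, that suggests a few tenths of an absorbance unit at most. The load is also light for a 4.6 mm column, and atorvastatin should elute comfortably after irbesartan. Our five-point curves will show any curvature.

What about drift in flow, solvent composition or room temperature? Area varies inversely with flow, so a 1% flow error gives about a 1% area error. Small temperature and composition changes mainly move retention times. Within one day, we might see roughly 1 to 2% variation in area, which cannot obscure a doubling.

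The practical concern is that 50 mM phosphate can precipitate as we approach 90% acetonitrile. Both drugs should elute before the top of the gradient reaches the column, so this mainly threatens pressure stability over repeated runs. We can check that a 90:10 mixture stays clear, and cap the gradient near 70 to 75% if it clouds.

We should see about twice the irbesartan area in B as in A, with the atorvastatin area unchanged, each to within a few percent. The irbesartan-to-atorvastatin area ratio therefore doubles too. The two peaks in A need not match each other, because the drugs absorb differently at 280 nm.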